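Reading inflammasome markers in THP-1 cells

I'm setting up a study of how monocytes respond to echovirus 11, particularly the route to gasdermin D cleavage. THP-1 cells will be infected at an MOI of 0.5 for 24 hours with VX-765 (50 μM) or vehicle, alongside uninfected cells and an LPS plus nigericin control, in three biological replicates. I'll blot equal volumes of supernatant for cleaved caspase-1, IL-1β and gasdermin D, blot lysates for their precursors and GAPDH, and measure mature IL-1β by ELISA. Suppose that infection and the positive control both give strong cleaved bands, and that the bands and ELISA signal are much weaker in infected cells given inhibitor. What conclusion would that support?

It would support the conclusion that echovirus 11 activates an inflammasome in THP-1 cells, with caspase-1 driving IL-1β maturation and most likely the gasdermin D cleavage.

The cleaved bands show pathway activation, the positive control shows that the cells and blots work, and the ELISA corroborates the fall in IL-1β release. Comparable precursors and GAPDH in lysates would argue against cell loss or reduced expression explaining that fall. VX-765 also inhibits caspase-4, but its classic trigger is cytosolic LPS, which infection should not supply, and cleaved caspase-1 together with mature IL-1β favours the canonical route. Identifying the upstream sensor, such as NLRP3, would be a separate experiment.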